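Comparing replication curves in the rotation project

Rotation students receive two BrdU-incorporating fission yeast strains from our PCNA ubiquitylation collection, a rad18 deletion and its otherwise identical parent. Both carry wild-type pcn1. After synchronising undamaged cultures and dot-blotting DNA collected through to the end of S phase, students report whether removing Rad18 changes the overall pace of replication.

Compare the two strains directly. Attribution goes wrong with pcn1-K164R, whose slow replication and reduced bound Polε probably reflect impaired PCNA itself, but neither strain here carries it.

1. Divide background-corrected signals by their final plateau, to remove labelling differences.
2. Compare onset and slope separately across independent cultures, because late entry can resemble slow synthesis.
3. Report the effect of losing Rad18. Expect nearly normal progression, but check your curves, since laboratories disagree.
4. Limit conclusions to bulk replication, because these blots can miss delayed late regions, reduced loaded PCNA and single-stranded gaps.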